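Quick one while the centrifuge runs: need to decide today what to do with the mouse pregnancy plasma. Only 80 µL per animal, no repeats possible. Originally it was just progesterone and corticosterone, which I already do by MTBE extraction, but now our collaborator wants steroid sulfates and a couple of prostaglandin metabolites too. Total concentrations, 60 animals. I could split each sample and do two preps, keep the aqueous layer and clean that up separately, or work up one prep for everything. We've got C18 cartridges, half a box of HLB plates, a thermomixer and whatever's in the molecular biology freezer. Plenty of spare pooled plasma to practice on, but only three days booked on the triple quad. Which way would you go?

I'd do one prep on the HLB plates, starting with a brief proteinase K digestion. HLB retains all three classes, and the prostaglandin metabolites will probably need all the plasma you can give them. Splitting costs sensitivity, while MTBE leaves sulfates mostly in the aqueous layer and extracts prostaglandins well only when acidified.

Check the freezer for the enzyme. It helps recovery, probably by freeing bound analytes otherwise lost with the pellet, whereas pretreating with phosphoric acid can lower it.

Add labeled standards for each class to the 80 µL and equilibrate for 15 minutes on ice. Add 1.6 µL each of 20 mg/mL proteinase K and 0.25 M calcium chloride, and shake for 15 minutes at 37 °C. Precipitate with 40 µL of 0.1 M zinc sulfate and 80 µL cold methanol, shake cold for ten minutes, spin, and dilute the supernatant with 0.6 volumes of water to about 25% methanol. Load promptly onto conditioned wells. For 30 mg wells, wash with 1 mL water and 1 mL 5% acetonitrile, then elute twice with 500 µL acetonitrile. Dry under nitrogen at no more than 30 °C and reconstitute in 50 µL of 30% methanol. If sulfates stick, follow with ammoniated methanol, collected separately because base degrades some prostaglandins.

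Measure the sulfates intact, so you need no sulfatase. I'm taking total to mean bound plus free, which this prep covers. If your collaborator means conjugated plus unconjugated, sum the measured forms on a molar basis. Get the exact analyte list today and order standards, since delivery could be the slowest step.

Practice the prep on pooled plasma beforehand, and arrive with unspiked extracts and ones spiked before and after extraction. Include an enzyme blank and undigested aliquots kept cold, to check that digestion helps in mouse plasma and your metabolites survive the warming. Use the first instrument day for tuning, recovery and suppression, the second for the animals, and the third for reinjections. Run progesterone and corticosterone in positive mode and sulfates in negative, and try both for the prostaglandin metabolites, using separate injections if necessary. Both steroids can be high in pregnancy, so check for saturation.

Leave the study samples frozen until the pool gives CVs within about 15% and you know which endogenous targets are visible, as many steroid sulfates are very low in mice. Bring a fallback set on day one too: mildly acidified pool extracted with MTBE, with the aqueous layer cleaned on HLB. Switch to that if the single extract suppresses badly.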